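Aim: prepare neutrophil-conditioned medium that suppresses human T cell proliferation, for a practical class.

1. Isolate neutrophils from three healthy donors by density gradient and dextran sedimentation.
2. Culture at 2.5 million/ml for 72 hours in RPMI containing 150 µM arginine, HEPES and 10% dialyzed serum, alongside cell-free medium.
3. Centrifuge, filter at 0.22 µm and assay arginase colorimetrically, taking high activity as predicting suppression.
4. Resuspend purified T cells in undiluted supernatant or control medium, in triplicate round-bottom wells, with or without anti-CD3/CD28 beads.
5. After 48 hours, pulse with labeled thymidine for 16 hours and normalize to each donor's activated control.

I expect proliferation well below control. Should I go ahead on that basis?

Human neutrophils store abundant arginase 1 in their granules, so the first question is whether unstimulated cells will release it. Over 72 hours, most should die and many should lose membrane integrity, freeing the enzyme without an added stimulus. Poor viability therefore helps this preparation. Soluble arginase should also pass through a 0.22 µm filter.

A colorimetric assay could overstate the activity available in culture, because such assays usually involve manganese activation, alkaline pH and abundant substrate. Arginase works more slowly at neutral pH and low arginine concentrations. However, this medium starts with only 150 µM arginine, roughly a seventh of that in standard RPMI, and dialyzed serum adds almost none. Enzyme from 2.5 million cells per ml has considerable time to consume that supply, both during conditioning and in the 48 hours before the pulse. Using the supernatant undiluted avoids replenishing it. Activated T cells need arginine to proliferate, so strong suppression is plausible.

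The control might seem vulnerable to the same low arginine concentration, but 150 µM is around the physiological range and should support a short assay. Incubating cell-free medium alongside accounts for glutamine decay and any serum arginase, while the wells without beads show whether activation worked.

Dying neutrophils also release proteases and nucleosides, which could impair T cells or compete with labeled thymidine. Serum antiproteases should limit the former, and substantial arginine depletion should inhibit proliferation regardless of the latter. These contributions would matter for proving that arginase alone is responsible, but the aim is simply to prepare suppressive medium. Short-lived oxidants are unlikely to persist until transfer.

I would go ahead as planned. I am fairly confident that proliferation will fall well below the activated control, with the main remaining risk being variation in the depth of suppression between neutrophil donors.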